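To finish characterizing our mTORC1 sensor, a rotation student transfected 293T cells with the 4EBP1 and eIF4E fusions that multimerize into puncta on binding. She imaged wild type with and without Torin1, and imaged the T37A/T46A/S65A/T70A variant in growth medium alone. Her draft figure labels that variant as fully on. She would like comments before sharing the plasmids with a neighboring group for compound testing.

Replace the fully-on control with 4EBP1 in which alanine stands in for each serine and threonine, and image it both with and without inhibitor. The four-site variant can still gain puncta under Torin1, whether expression is low or high, and an untreated well cannot reveal this. It would understate her maximum and could lead the neighbors to discard true inhibitors in a counter-screen.

Adding S83A alone is no dependable repair, because the sites presumed responsible have not been mapped. If she wants a smaller edit, alanines across the RAIP motif, residues 13–16, also give constitutive puncta, with thinner validation.

Since 293T cells are less sensitive than U2OS, she should tune exposure on wild type, beginning around 50 nM Torin1 for 12 hours. She should then bin cells by brightness and count those exceeding ten puncta, with about 50 cells in each of three replicates. Only a construct that stays equally high in both conditions earns her label.

Experience with the four-site variant is mixed across groups, so she should also fill in its missing Torin1 condition.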